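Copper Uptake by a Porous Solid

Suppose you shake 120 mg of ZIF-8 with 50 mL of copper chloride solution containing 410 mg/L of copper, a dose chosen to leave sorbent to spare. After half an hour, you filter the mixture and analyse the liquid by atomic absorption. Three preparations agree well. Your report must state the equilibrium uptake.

Uptake by a solid that transforms in solution can peak and then fall, even with sorbent to spare. For ZIF-8, equilibrium may lie about 20–25% below a repeatable half-hour reading. Findings vary among laboratories, so check for yourself. Filter samples every 5 to 15 minutes for two hours, then at 6 and 24 hours, and plot dissolved copper to reveal any rebound. When successive late concentrations agree within error, subtract their mean from the starting concentration, multiply by volume, and divide by initial sorbent mass. Report that value, listing any peak as transient.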